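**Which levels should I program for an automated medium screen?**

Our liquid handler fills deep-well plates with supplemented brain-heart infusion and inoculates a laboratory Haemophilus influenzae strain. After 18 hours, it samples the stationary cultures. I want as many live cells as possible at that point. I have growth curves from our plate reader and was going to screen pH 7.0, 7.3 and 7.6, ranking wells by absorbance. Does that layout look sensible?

Go much higher, with starting pH values of 7.5, 8.5 and 9.0. H. influenzae acidifies this broth and grows well from 9.0, which can leave about four times as many survivors at 18 hours as 7.5. Your range would miss that. Add NAD just before inoculating equally, omit added ornithine, and rank conditions by colony counts at harvest, because absorbance includes dead cells. The evidence is limited to one strain background, and deep wells exchange gas differently from tubes, so confirm the winner in your plates on three days.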